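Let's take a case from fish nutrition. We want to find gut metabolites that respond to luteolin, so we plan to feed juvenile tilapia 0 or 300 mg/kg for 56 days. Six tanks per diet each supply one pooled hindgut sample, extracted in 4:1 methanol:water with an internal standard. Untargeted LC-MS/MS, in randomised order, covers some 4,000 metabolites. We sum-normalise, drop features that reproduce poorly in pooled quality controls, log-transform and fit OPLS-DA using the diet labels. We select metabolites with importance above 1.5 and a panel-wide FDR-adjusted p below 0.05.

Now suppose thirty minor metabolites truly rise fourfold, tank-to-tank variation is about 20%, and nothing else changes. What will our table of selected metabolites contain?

With twelve samples and 4,000 variables, OPLS-DA could separate almost any labelling, so its score plot will prove little, and importance above 1.5 alone could admit hundreds of unchanged metabolites. Your selection also requires a panel-wide FDR test, however, and overfitting the model cannot lower those separate p values.

A fourfold rise is 1.39 natural-log units. With 20% variation and six tanks per diet, the standard error is about 0.115, giving a t statistic near 12 and a p value below one in a million. The Benjamini–Hochberg cutoff with about thirty discoveries is roughly 0.0004, so the real changes clear it comfortably. They should also have importance well above 1.5, roughly 3 with unit-variance scaling. At that cutoff, only one or two of the unchanged metabolites should slip through.

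Sum normalisation could make everything else appear to fall, but only if the responders contribute much of the total signal. If these minor metabolites together make up 0.5%, their rise depresses the others by about 1.5%, which is negligible against 20% variation. They would need to make up several percent before that mattered.

Using t tests on the logged values, you should get essentially all thirty true responders, provided they pass quality control, each up close to fourfold. Expect one or two false positives alongside them, probably recognisable by much smaller changes in either direction. The table should be a sound list of the metabolites that respond to luteolin.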